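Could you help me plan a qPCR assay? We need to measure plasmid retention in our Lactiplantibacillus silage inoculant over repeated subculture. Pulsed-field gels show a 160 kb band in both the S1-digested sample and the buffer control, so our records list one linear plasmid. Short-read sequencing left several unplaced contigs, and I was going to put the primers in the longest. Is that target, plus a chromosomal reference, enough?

First establish how many plasmids you need to follow. Your band could contain two after digestion: one that migrates anyway, and a similarly sized circle that leaves the well only when S1 linearizes it. One assay could then report perfect retention while the other plasmid disappears. Here is my plan.

1. Examine all the unplaced contigs, starting with those encoding replication proteins. Test possible circles by PCR outward from their ends, and sequence the products.
2. Make a probe for each replicon and verify that it recognizes no other. Blot equally loaded control and S1 lanes, keeping the wells. This is the decisive experiment: a trapped circle lights up the control well, then the 160 kb position after S1.
3. Recheck the word "linear" in your records, as circles sometimes band untreated. Digest with a single cutter far from the proposed ends. Expect one full-length product from a circle and two smaller products from a linear molecule. One probe may reveal just one of those two.
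4. Once every replicon is accounted for on the gel, give each its own qPCR target against your chromosomal reference.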